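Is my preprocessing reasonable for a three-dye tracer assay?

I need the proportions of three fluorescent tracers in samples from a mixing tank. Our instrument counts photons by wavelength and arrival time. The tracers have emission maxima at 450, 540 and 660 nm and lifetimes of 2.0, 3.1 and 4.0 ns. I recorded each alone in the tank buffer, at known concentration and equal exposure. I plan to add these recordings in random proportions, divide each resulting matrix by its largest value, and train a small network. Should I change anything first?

Best answer: Your scaling is fine, so go ahead.

Dividing a whole matrix by one number causes trouble when dyes have nearly the same spectrum and differ mainly in lifetime. A network can then come to depend on tiny spectral differences that real mixtures do not reproduce. The remedy in that case is to bring every wavelength's decay to the same height and discard the dim channels.

Your maxima, however, are 90 and 120 nm apart. A slight shift in a band will not make one tracer resemble another, and the relative heights of the three bands are your best evidence of composition. Leveling the channels would throw that evidence away.

Subtract background, crop the decays from their peaks, and divide each reference by its concentration so that your labels are concentration fractions. Form weighted sums over the full range of compositions, using different replicates, and divide each finished matrix by its maximum. Give the tank samples the same background subtraction, cropping and final scaling. As with any calibration, measure your accuracy on a few mixtures you have pipetted yourself.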